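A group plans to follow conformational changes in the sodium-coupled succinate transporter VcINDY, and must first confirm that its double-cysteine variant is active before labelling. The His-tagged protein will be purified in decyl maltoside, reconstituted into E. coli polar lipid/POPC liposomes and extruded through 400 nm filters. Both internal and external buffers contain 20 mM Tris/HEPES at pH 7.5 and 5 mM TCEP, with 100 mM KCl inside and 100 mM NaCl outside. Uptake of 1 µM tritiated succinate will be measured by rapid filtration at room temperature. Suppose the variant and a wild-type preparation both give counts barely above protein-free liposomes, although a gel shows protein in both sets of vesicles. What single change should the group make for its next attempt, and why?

Wild type fails alongside the variant, so I am looking for something they share, and the cysteines are unlikely to be responsible. The protein first passes through decyl maltoside, a mild detergent that gives me little reason to suspect unfolding. It then ends up with the vesicles. A gel cannot prove proper insertion, but E. coli polar lipid with POPC is a reasonable home for a bacterial transporter, and mixed orientation should still permit uptake.

After extrusion, the vesicles hold potassium and face an osmotically matched sodium solution, so they should stay intact with a strong inward sodium gradient. Three sodium ions entering with each succinate dianion would build an opposing voltage. Valinomycin could relieve that, but I would expect the voltage to limit accumulation rather than nearly abolish it.

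Next, the succinate has to reach its binding site. At pH 7.5 it is mostly the transported dianion, and 1 µM is a sensible tracer concentration. However, it arrives alongside 5 mM TCEP, a small molecule bearing three carboxylates on short flexible arms. VcINDY recognises its substrates through their carboxylates, and TCEP is in five-thousandfold excess, with access to both faces of the membrane. Even weak binding could leave most of the succinate outside, to be washed through the filter. TCEP hydrochloride can also acidify a buffer, but I take the stated pH as final.

Any succinate that does enter should stay trapped during a quick wash, since it is charged, and vesicles this size should be retained on the usual filters. That leaves the reductant as my strongest suspect.

The group should replace TCEP with 1 mM DTT in both buffers, keeping everything else the same. DTT has no carboxylates and should keep the cysteines reduced. As precautions, they should run wild type alongside again and remove the DTT before labelling, because it would consume a thiol-reactive probe. Inhibition by TCEP is my inference from its structure and concentration, and I am moderately confident that this swap will restore uptake.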